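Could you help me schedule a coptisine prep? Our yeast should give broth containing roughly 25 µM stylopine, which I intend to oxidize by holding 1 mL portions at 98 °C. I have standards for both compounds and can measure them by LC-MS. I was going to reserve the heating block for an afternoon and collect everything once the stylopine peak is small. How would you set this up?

Reserve two days, and let coptisine set the endpoint. The related compound canadine mostly disappears from hot yeast broth long before berberine finishes forming, so an afternoon can deliver only a quarter of the obtainable product.

Stylopine needs its own time course. Heat sealed replicates with equal air headspace for 0, 4, 12, 24, 36 and 48 hours, weighing them to correct for evaporation. Subtract the initial coptisine from each reading and divide by the initial stylopine, all in molar units. Continue until this yield stops climbing beyond replicate error, then adopt the earliest time that reached the maximum.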